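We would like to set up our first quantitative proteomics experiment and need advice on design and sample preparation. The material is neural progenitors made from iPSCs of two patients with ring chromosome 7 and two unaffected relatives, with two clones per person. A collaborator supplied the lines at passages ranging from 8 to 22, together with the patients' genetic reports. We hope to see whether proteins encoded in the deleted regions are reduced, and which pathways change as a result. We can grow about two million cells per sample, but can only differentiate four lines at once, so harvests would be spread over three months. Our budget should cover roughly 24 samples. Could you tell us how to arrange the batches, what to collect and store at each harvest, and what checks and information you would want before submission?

I would run all eight lines through three independent differentiations, but first measure copy number in each patient clone. Rings in iPSCs can lose or gain large segments even when every metaphase shows a ring, or be replaced by a duplicate of the normal homologue, erasing the deletion. The patients' reports and a karyotype therefore aren't enough.

1. Karyotype current stocks, counting about 30 metaphases, and run SNP arrays for losses, gains, isodisomy and identity. Test for mycoplasma, replace corrected, rearranged or heavily mosaic clones, and bank at passages as early and similar as possible.
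2. Run six batches, each containing one clone from every person, rotating the combinations. Start from banked vials and keep reagent lots and harvest day constant.
3. At harvest, wash about 1.5 million cells three times in cold PBS, snap freeze as two dry pellets in low-binding tubes, and store at −80°C. Avoid scraping up Matrigel, which contaminates the sample.
4. Use the remainder for DNA to repeat the array on each patient harvest, and PAX6/SOX1 staining to check differentiation.
5. Pilot a spare pellet, then submit everything together for randomised preparation and DIA analysis. Include each harvest's deletion coordinates and copy number, sex, relationships, passages, batches and QC results.

Expect at most about a halving of the affected proteins, with some buffered or undetected. Analyse each patient's deletion separately if they differ, and treat pathway findings as exploratory, since you have only two donors per group.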